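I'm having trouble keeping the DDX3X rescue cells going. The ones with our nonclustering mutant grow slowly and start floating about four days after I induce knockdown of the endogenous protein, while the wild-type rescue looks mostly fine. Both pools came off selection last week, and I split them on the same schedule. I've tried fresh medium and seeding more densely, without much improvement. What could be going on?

Most likely your mutant isn't replacing an essential DDX3X function. Day four fits with the endogenous protein running out, and the healthy wild-type pool argues against inducer toxicity. That doesn't yet implicate clustering, since the mutations could also impair helicase activity or partner binding.

The next possibility is too little mutant protein, because it is unstable, poorly expressed or lacks the knockdown-resistant changes. Check the construct sequence, and sort for matched expression if levels differ. Less likely, the mutant is toxic, in which case you'll need a weaker promoter or lower dose.

To separate these, plate mutant, wild-type and empty-vector cells with and without inducer, count daily, and blot for endogenous and rescue protein on days 0, 2 and 3. Normal mutant levels with death resembling empty vector mean failed rescue. A mutant band that falls on induction suggests your knockdown targets it. Doing worse than empty vector suggests toxicity.

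Meanwhile, maintain both pools uninduced, in tetracycline-free serum if you use doxycycline, and freeze early vials. Prolonged induction will select cells that escape knockdown. Induce fresh plates for each experiment and harvest at 48 to 72 hours, before they float. If depletion and death overlap too much, a degron on the endogenous protein would let you measure effects within hours.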